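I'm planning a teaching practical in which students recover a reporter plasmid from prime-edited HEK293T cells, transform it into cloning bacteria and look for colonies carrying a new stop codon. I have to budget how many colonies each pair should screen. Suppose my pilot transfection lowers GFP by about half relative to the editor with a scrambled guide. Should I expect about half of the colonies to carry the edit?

That half would be a protein measurement against a scrambled guide, whereas colonies sample DNA. I should be ready for fewer edited colonies than it suggests.

With plasmid reporters in these cells, a targeted nickase missing the reverse transcriptase already gives somewhat less protein than a non-targeted editor, so part of my drop may involve no edit. The recovered DNA may also include plasmids that were never expressed or edited, and those could still give colonies. Checking mRNA won't help, since it stays similar even when the background is present.

My pilot should pair both editor and nickase with targeting and non-targeting pegRNAs, so I can tell the class whether GFP falls without editing. Subtracting the nickase drop won't give a dependable colony forecast, though. For that I'll deep-sequence the target in the recovered DNA and calculate f, the indel-free reads with the edit divided by all mapped reads. Screening n colonies should yield roughly n times f edited ones. I'll order plates and reagents once I have f.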